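# Weight loss appears not to track liver enzymes in FRG rats failing on NTBC cycling

When transplanting human hepatocytes into Fah/Rag2/IL2rg-knockout (FRG) rats, it is natural to borrow the mouse protocol: withdraw the protective drug NTBC and restore it after a set weight loss. That assumes weight reflects liver injury. In rats that become moribund on this cycling, however, weight loss does not move in step with elevated ALT and AST. This observation is unquantified, and whether it extends to healthier rats or reduced doses isn't established.

Liver failure develops quickly, so weight-triggered rescue may come too late. Tightening the trigger from 15% to 10% improves survival. A 15% trigger remains workable for mouse hepatocyte grafts, but expect to lose about half the recipients by eight weeks.

For human grafts, give retrorsine at 30 mg/kg intraperitoneally two weeks before transplanting 2.5 million hepatocytes intraportally. From one week before transplantation, alternate seven days of 0.2 mg/L NTBC in drinking water with four days of 5 mg/L. Most recipients survive five months this way, compared with about a third on complete withdrawal with a 10% trigger. Successful grafts reach about 30% repopulation by seven months. This holds in one FRG line and isn't established for other lines or pigs.

Dose and duration both matter. Without recovery phases, 0.2 mg/L roughly doubles median survival over complete withdrawal, to about three weeks. A dose of 0.05 mg/L is about as lethal as withdrawal, while 0.5 mg/L causes only mild injury. Nine-day injury phases at 0.2 mg/L kill about half the rats by six weeks. Five- and seven-day phases allow survival to two months, with seven days producing more fibrosis.

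Start with rescue by the calendar. It works within this regimen, but its advantage over a weight trigger at the same low dose isn't established. Include retrorsine too. It suppresses host hepatocyte proliferation, although its separate contribution to repopulation or survival isn't established. To check it, look for fewer Ki67-positive host hepatocytes than the roughly 3% expected with cycling alone.

Before committing human cells, run a small untransplanted group on the schedule for two months, with daily weights, ALT and AST after each phase, and humane rescue criteria. The schedule is tolerable if injury develops without rats needing early rescue. If they need it, shorten the injury phase to five days. If weight and enzymes move together, pilot a low-dose weight trigger alongside the fixed schedule. If enzymes surge while weight holds, keep rescuing by the calendar.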